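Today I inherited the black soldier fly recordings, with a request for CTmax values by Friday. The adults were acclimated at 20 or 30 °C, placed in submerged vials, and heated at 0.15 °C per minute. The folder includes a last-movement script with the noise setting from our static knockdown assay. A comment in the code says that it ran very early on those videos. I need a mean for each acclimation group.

The natural first move is to rerun the script and assume it errs early again. I should actually suspect high values. Warming water probably adds false detections after coma that outweigh the missed twitches, and one arriving twenty minutes late would add 3 °C.

I will recalibrate with dead flies over a full ramp and replay endpoints lying well beyond the collapse in activity. Above all, I will hand-score flies from both groups and calculate automated minus manual CTmax. My suspicion rests on slim evidence, so those differences must settle the direction for this assay.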